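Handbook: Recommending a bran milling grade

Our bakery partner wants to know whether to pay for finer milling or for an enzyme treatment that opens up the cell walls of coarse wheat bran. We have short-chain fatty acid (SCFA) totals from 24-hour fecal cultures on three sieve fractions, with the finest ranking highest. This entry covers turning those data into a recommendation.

These totals can reflect both feeding and physical effects. Even inert particles can modestly raise SCFA, finer ones more, after 24 hours in 5% glucose. Enzymes may not reproduce that contribution.

1. Culture the same donors with size-matched glass beads at 0–500 mg per 2 mL, because size and mass both matter.
2. Give these tubes equal glucose, because starvation hides the effect.
3. Before crediting nutrient access, compare fine-minus-coarse differences for beads and bran at similar surface area. This is approximate, but results vary between labs, so check locally.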